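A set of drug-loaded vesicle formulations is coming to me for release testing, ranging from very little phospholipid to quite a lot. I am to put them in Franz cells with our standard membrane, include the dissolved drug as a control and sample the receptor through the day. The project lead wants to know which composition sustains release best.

The lipid load varies across these samples, so I cannot count on the membrane treating them alike. For quercetin, the consequence is established: nylon and PTFE pass solution at about the same rate, yet nylon slows a lipid-rich formulation around threefold and overturns the ranking. My drug may or may not be affected, and a fast control beside slow vesicles cannot tell me.

I need the real formulations, every one and particularly the richest, replicated with the control on two thoroughly wetted materials of matching pore size. I will compare rate, lag and drug left in the membrane. For the last, each used disc gets chopped, sonicated for 15 minutes in 1 mL of ethanol and assayed without nylon filtration. This can expose interference, though it will not explain it.

Agreement with little retention means I keep our standard membrane. Disagreement beyond scatter means I choose the material with low retention and shorter lags, after confirming that no lipid gets into the receptor. Should neither meet those conditions, I will move on to a different material.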